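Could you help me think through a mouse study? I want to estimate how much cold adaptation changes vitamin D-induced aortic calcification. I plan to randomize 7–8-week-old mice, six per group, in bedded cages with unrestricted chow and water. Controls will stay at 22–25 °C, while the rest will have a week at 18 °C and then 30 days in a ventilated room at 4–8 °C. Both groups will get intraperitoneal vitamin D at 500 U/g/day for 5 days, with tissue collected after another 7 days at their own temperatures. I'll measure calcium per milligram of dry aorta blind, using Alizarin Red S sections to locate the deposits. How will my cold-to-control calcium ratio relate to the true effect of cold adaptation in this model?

The main thing to check is what else changes when a mouse lives in the cold. Injury is one possibility, since sick animals could calcify differently. To drive your ratio, though, it would have to affect a good share of the group. Healthy young mice with bedding, free food and a week of stepwise acclimation generally tolerate 4–8 °C, and frostbite is not expected above freezing. High-dose vitamin D can itself cause anorexia and weight loss, so follow weight and body temperature closely once dosing starts, and record any losses.

Food intake will differ more. Cold mice may eat roughly one and a half to two times as much, taking in more calcium and phosphate, which could affect calcification appreciably. However, eating more is part of how a freely fed mouse adapts to cold, so it belongs within the effect you are estimating. It would become a problem only if you attributed the result to a direct action on the vessel wall. Recording intake and measuring serum calcium and phosphate will help you interpret it.

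The denominator also deserves a look, because cold remodels the fat around the aorta, and leftover fat would not add equal dry mass in both groups. A 10% difference in retained mass would shift the ratio by about 10%. Stripping the same anatomical segment clean, as is routine, should leave much less than that. Dosing by current body weight likewise handles most of any size difference.

Your ratio should therefore be a fair estimate of the true effect, with no reason to expect a substantial systematic bias in either direction. With controls matched for age and dosed on the same days, a ratio of 0.6 would mean about 40% less aortic calcium, within sampling error. Describe it as the overall effect of cold adaptation and continued cold housing relative to 22–25 °C, with food unrestricted.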